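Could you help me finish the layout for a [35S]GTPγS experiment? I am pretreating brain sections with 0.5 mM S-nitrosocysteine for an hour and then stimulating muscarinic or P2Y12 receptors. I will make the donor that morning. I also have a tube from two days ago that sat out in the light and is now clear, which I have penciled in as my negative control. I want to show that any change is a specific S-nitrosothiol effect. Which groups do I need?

Give the clear tube its own treatment group, since decayed S-nitrosocysteine can shut down responses that fresh donor enhances. That warning rests on limited observations, so check your tube directly.

1. Run untreated, pH-matched vehicle, fresh-donor and old-donor sections, each with and without agonist.
2. Add adenosine A1, which fresh donor barely affects. If the old solution suppresses all three responses, reject it as a control. Accept it only if it proves inactive.
3. Base your specificity claim on fresh-donor effects disappearing with 1 mM reduced glutathione during labeling and recurring with fresh S-nitrosoglutathione.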